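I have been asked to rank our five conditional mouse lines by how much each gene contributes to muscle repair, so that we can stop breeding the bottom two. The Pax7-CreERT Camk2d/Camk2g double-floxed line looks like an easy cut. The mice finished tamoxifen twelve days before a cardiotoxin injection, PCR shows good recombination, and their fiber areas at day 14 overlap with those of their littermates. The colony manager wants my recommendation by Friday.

Ranking this line last would treat an untested gene pair as dispensable. Resting satellite cells may hold CaMKII for three months or more after deletion, so these mice probably began repair with it, and waiting longer is unreliable. I will keep the line and request a repeat. We will injure all genotypes once to dilute the protein through division, then allow eight weeks of healing. Because the persistence evidence is preliminary, we will blot myoblasts from a separate injured cohort against controls. Once the protein is gone, we will reinjure the same muscle, and I will rank on fiber area 14 days later.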